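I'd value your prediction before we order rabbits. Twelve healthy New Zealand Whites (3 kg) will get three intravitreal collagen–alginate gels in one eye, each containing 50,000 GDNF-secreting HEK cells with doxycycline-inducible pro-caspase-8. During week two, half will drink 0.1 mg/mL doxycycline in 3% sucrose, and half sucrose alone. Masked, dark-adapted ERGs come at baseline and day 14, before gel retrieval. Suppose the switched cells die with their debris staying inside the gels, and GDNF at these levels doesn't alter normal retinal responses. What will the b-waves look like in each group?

I'd expect normal b-waves in both groups, with amplitudes and timing close to baseline, allowing for ordinary session-to-session scatter. The debris stays contained, and losing GDNF won't matter if it wasn't affecting responses. Three small gels should block little of a full-field flash, and both groups share the surgery.

Could doxycycline itself hurt the retina? A rabbit drinking roughly 150–300 mL daily gets 15–30 mg, or about 5–10 mg/kg, perhaps a little more with sweetened water. That's around an ordinary therapeutic dose, for just one week, so I wouldn't expect it to impair photoreceptors or bipolar cells. The groups' day-14 intensity–response curves should essentially overlap.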